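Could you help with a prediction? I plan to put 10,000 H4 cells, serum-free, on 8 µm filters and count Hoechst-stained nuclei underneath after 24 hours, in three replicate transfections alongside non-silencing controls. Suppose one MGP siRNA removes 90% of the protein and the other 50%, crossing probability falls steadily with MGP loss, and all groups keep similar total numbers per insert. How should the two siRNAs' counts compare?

The number of nuclei under a filter depends on how many cells are available to cross and how likely each one is to do so. My first thought is whether MGP knockdown could slow proliferation, since a smaller population would give a lower count even if every cell moved normally. For that to explain a difference, the knockdown inserts would have to hold appreciably fewer cells over the assay. You have specified similar totals in all groups, and 24 hours without serum leaves limited room for growth differences anyway. The counts should therefore reflect crossing probability.

That probability falls steadily as MGP is lost. Cells retaining 10% of their protein will cross less often than cells retaining 50%, and both will cross less often than the non-silencing controls.

A steady fall gives you the order, but it does not give you the size of the gaps. The relationship need not be proportional, so 90% knockdown does not imply 90% fewer nuclei, and the fivefold difference in remaining protein does not imply a fivefold difference in counts. Cells with no MGP at all might still migrate reasonably well. How clearly three transfections separate the two siRNAs will depend on how steep the relationship is compared with the variation between inserts. Express each count relative to the control from the same transfection, and treat the three transfections as your replicates.

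You should expect the fewest nuclei under the filter with the 90% siRNA, an intermediate number with the 50% siRNA, and the most with the non-silencing control. Under your assumptions, that ranking represents a graded reduction in migration.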